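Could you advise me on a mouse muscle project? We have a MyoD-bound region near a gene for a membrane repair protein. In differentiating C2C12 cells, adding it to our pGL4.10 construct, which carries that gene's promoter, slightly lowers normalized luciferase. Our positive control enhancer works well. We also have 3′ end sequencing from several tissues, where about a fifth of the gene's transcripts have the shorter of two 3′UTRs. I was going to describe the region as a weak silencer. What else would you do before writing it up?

Repeat the assay with the gene's own proximal polyadenylation site alongside your current constructs before calling this a silencer. Your vector uses the SV40 late site, where processing is nearly complete. A region that improves cleavage at an inefficient site can leave that reporter flat or even lower it.

1. Take the proximal site's position from your sequencing. Usage below about 30% across most tissues suggests that it is weak.

2. Call your promoter-only plasmid A and the version containing the region B. Derive C from A and D from B by exchanging the whole SV40 late site for roughly 100 base pairs around the proximal site. Retain the processing elements on both sides, but omit the remaining UTR, which could alter decay. This exchange matters most, because an SV40 site left downstream would rescue transcripts that escape cleavage.

3. Transfect equal molar amounts and normalize as before. Calculate B/A for transcription, (D/B)/(C/A) for processing, and D/C for net output. Your reduced B already pushes the processing ratio upward, so look closely at whether D exceeds C.

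4. Verify the mechanism using linearized plasmids. Reverse transcribe DNase-treated RNA with random primers, then divide qPCR signal downstream of the site by signal within luciferase. Better cleavage should lower this value in D relative to C. Exclude altered half-life with actinomycin D and altered initiation with 5′ RACE.

5. Disrupt the region in the genome and compare myoblasts with differentiating cells, where MyoD is active. Run a northern blot for both isoforms as well as measuring total mRNA. The balance can move while overall mRNA and protein barely do.

This behavior is documented for very few enhancers, so steps 4 and 5 are your check that it holds in muscle. For now, write that you detected no transcriptional enhancement and have yet to examine processing.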